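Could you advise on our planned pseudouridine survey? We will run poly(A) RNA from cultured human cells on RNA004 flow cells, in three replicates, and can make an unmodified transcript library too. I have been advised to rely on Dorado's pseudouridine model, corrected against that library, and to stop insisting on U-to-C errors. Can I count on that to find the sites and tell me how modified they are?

It does recover sites that an error filter loses. At some fully modified synthetic positions with just a few percent mismatch, Dorado identifies about nine in ten reads or better. Its accuracy at partly modified sites and across sequence contexts has not been established, so treat the percentages as estimates.

Make the unmodified library and process it identically. Remove genomic variants, require 20 reference-matching reads, and calculate the share called modified. Subtract the control's false-positive rate for the same centred 9-mer, and retain sites reaching 20%. Reserve high confidence for those with independent backing, such as chemical mapping in your cell type.

Experience varies between labs, so begin with several positions already known to be heavily modified in your cells, each covered by 20 or more reads, and compare both signals with the control. If both are faint, sequence a synthetic standard before trusting any absence. If C errors stand well above background, record them as extra evidence. If Dorado is strong and the errors are scarce, follow the advice and abandon the error requirement.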